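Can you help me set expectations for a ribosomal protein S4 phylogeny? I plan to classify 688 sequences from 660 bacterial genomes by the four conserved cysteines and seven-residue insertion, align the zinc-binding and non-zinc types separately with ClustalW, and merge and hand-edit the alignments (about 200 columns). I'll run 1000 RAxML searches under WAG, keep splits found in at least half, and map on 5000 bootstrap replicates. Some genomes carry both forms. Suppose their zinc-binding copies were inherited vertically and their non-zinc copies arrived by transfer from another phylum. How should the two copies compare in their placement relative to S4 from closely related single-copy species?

I start with what the tree responds to, which is the pattern of substitutions across about 200 aligned columns. Shared ancestry produces that pattern, but so can shared constraints, so I wonder whether the joins between zinc-binding and non-zinc sequences could be artifacts.

Independent losses of zinc binding could make unrelated sequences look alike, and merging separate alignments could reinforce the division between types. However, the cysteines occupy only four columns, and RAxML treats gaps as missing data, so the insertion contributes little to that division. These effects could shift weak, deep branches, including those connecting the two types within a phylum. To alter this comparison, though, they would have to overwhelm the similarity between close relatives across most of the protein. That seems unlikely. Long-branch attraction could likewise misplace a divergent acquired copy, but it is more likely to blur the donor's identity than to put that copy snugly beside the host's relatives.

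I then ask what I would see without transfer. A recent duplication would put the two copies together, or in neighbouring groups within the host lineage. An ancient duplication followed by losses could separate them widely, but would not ordinarily nest one copy inside a particular foreign phylum. That nesting is the informative feature.

So I expect the two copies to fall in different parts of the tree. The zinc-binding copy should group with the vertically inherited S4 of closely related single-copy species, roughly following the species tree and often with good support. The non-zinc copy should sit away from them, within or beside the donor phylum's non-zinc sequences. Any relative that kept only the acquired copy would follow it there. With so short a protein, I would expect unresolved deep branches and perhaps an uncertain exact donor, but the contrast between the copies should be clear.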